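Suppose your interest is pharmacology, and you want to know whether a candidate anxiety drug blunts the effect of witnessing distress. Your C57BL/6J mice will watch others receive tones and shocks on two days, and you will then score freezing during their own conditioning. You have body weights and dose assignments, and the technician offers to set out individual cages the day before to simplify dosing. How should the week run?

Decline those cages. Mark the tails, lift each mouse out for dosing, and keep it living with its familiar companions before and between sessions. Separate it only briefly for procedures. In this strain, living alone from just a day before watching weakens subsequent fear learning, even though you may know isolation as a way to make mice more sociable. Your vehicle group would freeze less, leaving the drug less to reduce. The evidence is thin, so to check it, compare both housing conditions in undosed mice, with and without observation.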